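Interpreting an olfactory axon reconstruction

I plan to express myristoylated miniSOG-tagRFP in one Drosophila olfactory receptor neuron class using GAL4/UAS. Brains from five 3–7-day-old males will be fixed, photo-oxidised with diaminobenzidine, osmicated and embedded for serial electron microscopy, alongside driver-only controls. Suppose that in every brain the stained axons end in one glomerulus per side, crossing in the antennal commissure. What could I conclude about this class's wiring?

My first question is whether the label could have created the anatomy. A membrane-bound fusion expressed during development might disturb axon guidance, and the driver-only brains would not reveal that, since they control for background staining. To mislead me, though, it would have to redirect essentially the whole class to the same wrong target on both sides of five brains. Disturbed guidance usually gives stray branches, stalled axons or variable targeting, whereas this pattern is the normal one for most fly olfactory receptor neurons. MiniSOG also needs strong blue light to do much damage, and that comes after fixation. I think an artefact is unlikely.

Could I be missing a second target because diaminobenzidine or light penetrated poorly? A faint, fine branch might escape me, but the antennal lobes are accessible, and staining that shows both glomeruli and the commissure should also show another substantial arbor.

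So I would conclude that, in young adult males, this class converges on one glomerulus in each antennal lobe and projects bilaterally through the antennal commissure. I could name the glomerulus from its position and neighbours. Showing that every individual axon supplies both sides, or identifying its partners, would require tracing single axons and their synapses through the series.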